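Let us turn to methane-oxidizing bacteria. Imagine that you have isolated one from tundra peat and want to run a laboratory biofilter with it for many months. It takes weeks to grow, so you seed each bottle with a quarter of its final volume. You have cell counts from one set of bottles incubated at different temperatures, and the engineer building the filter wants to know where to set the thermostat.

Most people would pick the fastest bottle, but that shows only how well the cells start. Doublings per batch equal log2(1/f), where f is the inoculum fraction, so yours have doubled twice. The filter needs them to keep dividing for months, and a cold-adapted organism may sprint at a temperature where it later declines. Even a second batch can catch it partway down.

Instead, keep triplicates going at the apparent best temperature, 2 to 3 °C either side, and the stock temperature. Complete three passages or more, transferring at the same density and dilution, with ample methane and oxygen. Each time, calculate the slope of ln(cell count) against time. Drop temperatures where that slope or the yield keeps sinking relative to the stock-temperature line, and continue if you cannot tell. Give the engineer the fastest one that stays steady. Mapping the cold end too could take a year.

This caution rests on limited evidence from ammonia oxidation. Your isolate may hold its rate, in which case your first answer was right.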